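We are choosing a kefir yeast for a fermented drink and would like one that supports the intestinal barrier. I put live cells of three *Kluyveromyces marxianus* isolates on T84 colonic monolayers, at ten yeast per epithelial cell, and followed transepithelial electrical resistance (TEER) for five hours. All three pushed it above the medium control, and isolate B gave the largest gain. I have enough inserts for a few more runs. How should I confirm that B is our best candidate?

Set that ranking aside and compare the isolates by how much dye crosses the monolayer. On Caco-2 cells, live yeast raise TEER for about six hours whether they are harmless or damaging, even while junctions open. Settling and multiplying yeast may add their own resistance, though this is unproven and no correction factor is established. The evidence covers only three species on Caco-2 without mucus or flow, so check whether your T84 system behaves similarly.

1. Use TEER to select sound monolayers before any yeast go on.
2. Test each isolate at 0.1 and 10 yeast per cell, alongside medium alone and a harmless reference such as baker's yeast. A resistance gain that follows dose across species is probably nonspecific.
3. Add Lucifer Yellow apically at 1 mg/mL together with the yeast. Measure basal fluorescence, F, at the start and hourly for at least seven hours, with excitation at 425 nm and emission at 540 nm. This measurement should decide your ranking.
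4. Calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), which allows for the dye that healthy monolayers pass. Values reliably below 100 support tightening, and values reliably above it indicate leakage. Dye builds up slowly, so an early lack of difference settles nothing. Use your first run to choose the endpoint.
5. Assay cell death over the same hours, because a leak implicates junctions only if the cells are intact.
6. Blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours. Stain ZO-1 for gaps, broadening or zigzag borders. If proteins and flux agree against TEER, believe them.
7. To examine secreted products, apply sterile-filtered supernatant and read TEER immediately and about 90 minutes later against pH-matched medium.

Isolate B may truly tighten junctions. For now, you can say only that resistance rose and that the state of the junctions is undetermined.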